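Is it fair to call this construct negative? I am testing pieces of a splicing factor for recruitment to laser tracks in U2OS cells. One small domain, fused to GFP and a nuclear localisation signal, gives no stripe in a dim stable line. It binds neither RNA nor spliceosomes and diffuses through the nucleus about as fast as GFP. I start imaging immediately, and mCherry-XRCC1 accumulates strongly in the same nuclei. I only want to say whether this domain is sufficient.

Yes. Dim lines can hide recruitment when the tagged protein is tied up in splicing, leaving little to visit the damage. Your fragment avoids spliceosomes and moves freely, so transcription or splicing inhibitors would have nothing to liberate. XRCC1 confirms that the laser worked.

Just quantify it normally. Subtract background, normalise the track to its pre-damage intensity, and divide by the equivalent ratio for the nucleus. If that stays at one, within the scatter of undamaged regions, report that the domain alone is insufficient for detectable recruitment in your assay.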